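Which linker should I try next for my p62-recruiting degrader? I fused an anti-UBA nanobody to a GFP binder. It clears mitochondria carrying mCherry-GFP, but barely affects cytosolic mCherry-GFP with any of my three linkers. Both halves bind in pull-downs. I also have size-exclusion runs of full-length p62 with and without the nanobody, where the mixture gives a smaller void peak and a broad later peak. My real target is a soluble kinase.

Best answer: Identify that later peak before cloning more linkers. A UBA nanobody can disrupt p62 oligomers even though the PB1 polymerization domain is intact. Autophagic capture needs many LC3-interacting motifs close together. A coated mitochondrion can gather separate receptors, whereas a soluble protein relies on p62 to supply the clustering. A new linker is unlikely to restore that.

Run p62 alone, nanobody alone and assembly-defective p62 K7A/D69A. Titrate nanobody to an excess over subunits, with free binder well above the dissociation constant, and examine all fractions on gels. Full-length p62 moving from the void to around the mutant's position indicates disassembly. Confirm that large particles decline by negative-stain electron microscopy.

In cells, fuse p62 directly to your GFP binder as a positive control. Score red-only puncta and protein loss, and verify dependence on p62 and ATG5. If that fusion clears the soluble reporter and your nanobody disrupts assembly, switch to a binder that preserves oligomers.

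The evidence comes from one nanobody, so other UBA binders may work. Test each individually.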